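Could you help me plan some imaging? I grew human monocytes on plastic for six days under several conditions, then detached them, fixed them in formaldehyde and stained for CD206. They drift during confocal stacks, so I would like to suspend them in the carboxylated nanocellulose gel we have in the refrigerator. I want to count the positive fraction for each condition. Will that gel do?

Yes, use the gel you have. The type of charged group matters when living monocytes spend days in cellulose and the gel must induce CD206 without cytokines. For that job, phosphorylated fibrils work much better than carboxylated ones. Your cells were fixed before meeting the gel, so it cannot change their expression.

Buffer the gel with PBS, fold in the stained cells gently, and load an imaging chamber. Set the threshold using unstained and staining controls in the same gel, keep acquisition settings constant, and count as usual.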